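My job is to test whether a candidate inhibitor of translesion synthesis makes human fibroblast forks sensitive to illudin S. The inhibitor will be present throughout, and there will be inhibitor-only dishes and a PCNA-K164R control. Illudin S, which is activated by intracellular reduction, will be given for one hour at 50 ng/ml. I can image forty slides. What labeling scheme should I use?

The obvious concern is that the inhibitor slows forks by itself, but the inhibitor-only dishes will show that.

I'm more interested in the fact that the treatment has to be converted before it does anything. The end of an exposure then needn't mark the height of its effect, and a prompt measurement can write off something that is only getting started. I remember that splice-altering morpholinos in lab-grown retina can keep gaining strength for weeks, possibly because they enter slowly and persist. Judged after a few days, useful ones look like failures.

My inhibitor could suffer the same verdict. It can expose a tolerance defect only once forks meet enough lesions, and illudin S takes hours after washout to exert its effect, probably because those lesions form gradually. Immediate IdU would make an effective compound seem inert.

I'll therefore start with 30 minutes of 25 µM CldU, before any damage. After the illudin S hour, I'll wash and wait three hours with neither illudin S nor label, keeping the inhibitor on. Then comes 250 µM IdU for 30 minutes. Every control gets the same pause, and PCNA-K164R should confirm that the drug worked. Forks will travel or terminate meanwhile, but losing connected tracks is a price worth paying. I'll compare each dish's median IdU length with its median CldU length.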